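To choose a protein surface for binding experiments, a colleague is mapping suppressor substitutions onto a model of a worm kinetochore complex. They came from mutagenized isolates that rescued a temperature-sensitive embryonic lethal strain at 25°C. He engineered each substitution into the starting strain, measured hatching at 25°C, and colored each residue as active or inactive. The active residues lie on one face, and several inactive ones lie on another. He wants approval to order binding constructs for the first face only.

Hold the order, because the inactive labels may hide a second relevant surface. A substitution that had help from other variants in its isolate can improve function alone yet rescue almost no embryos at 25°C. Lower the temperature by half degrees to find where the starting strain begins to hatch. At each step, measure hatched over laid embryos per mother for the engineered lines, starting strain and isolates together. Recolor substitutions that rescue there as partial suppressors. Exclude a residue only if it still fails and reverting it leaves its isolate's rescue intact. Then choose the constructs.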